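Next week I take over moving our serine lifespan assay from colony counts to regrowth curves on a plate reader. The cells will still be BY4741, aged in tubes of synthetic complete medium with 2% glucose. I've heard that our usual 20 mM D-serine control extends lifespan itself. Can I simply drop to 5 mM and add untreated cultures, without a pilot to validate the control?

Yes, I can. The reader changes how I count survivors, but the cells age in the very strain and medium combination where 5 mM D-serine is a valid negative control and 5 mM L-serine extends lifespan. D-serine's own benefit appears at 10–30 mM, so keeping 20 mM as my only baseline would understate L-serine's effect on either readout. I'll go straight to triplicate tubes with no supplement or 5 mM of either isomer, added at inoculation, and report each isomer's mean lifespan against untreated, with confidence intervals.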